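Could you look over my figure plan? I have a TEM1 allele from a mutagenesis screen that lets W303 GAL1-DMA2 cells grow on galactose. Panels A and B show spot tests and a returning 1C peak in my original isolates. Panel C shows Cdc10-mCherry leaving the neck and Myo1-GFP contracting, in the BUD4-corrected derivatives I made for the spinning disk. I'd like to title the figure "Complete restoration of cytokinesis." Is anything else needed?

Figures like yours arise when the genetics is done in ordinary W303, whose Bud4 is truncated, and the gene is later repaired to get stable split rings on film. The panels then describe cells that may divide differently. Under excess Dma2, hyperactive Tem1 supports septin clearance and colonies with either allele, yet brings back 1C only with the truncation. Your filmed cells may never finish dividing on time.

First, put the movie strains through the cytometer. Add galactose 30 minutes before releasing them from G1, and collect into the second cycle. Constriction followed by rising 4C suggests failed septation or separation.

Then complete the set: parent, GAL1-DMA2, your allele and the double, with each form of BUD4 and identical tags. Run cytometry and spots on all eight, including uninduced controls. Film the corrected four plus the original defect and double genotypes, scoring clearance and constriction separately. Check that GAL1-DMA2 alone fails in both backgrounds.

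Your allele needn't share this dependence. Give each background its own row, and let the title say which steps recover in which.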